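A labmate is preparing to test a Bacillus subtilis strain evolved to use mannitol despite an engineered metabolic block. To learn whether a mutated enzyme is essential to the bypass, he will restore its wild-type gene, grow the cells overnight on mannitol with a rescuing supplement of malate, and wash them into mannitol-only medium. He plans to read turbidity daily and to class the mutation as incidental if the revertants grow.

Growth in a revertant culture can come from cells with new mutations, even when the reverted mutation was necessary. This is known for serA in one glycerol-evolved E. coli Δeno background, where leaving the test substrate out of the preculture prevents the escape and washing alone does not. For Bacillus on mannitol, that is a reason to check the overnight medium before relying on turbidity.

His best bet is to replace mannitol with a usable substrate entering on the same side of the block, keeping the malate. He should divide revertant and parent colonies between the two media, wash the cultures, and spread known cell numbers on mannitol-only and permissive plates. The replacement earns its place if it eliminates early revertant colonies on mannitol while preserving revertant viability and good parent growth. Consistently nongrowing revertants after the original overnight would let him keep it.

He should then follow about eight independent cultures individually for at least five days, and withhold the label "incidental" unless they grow uniformly and sequencing of the entire restored gene shows no new mutations.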